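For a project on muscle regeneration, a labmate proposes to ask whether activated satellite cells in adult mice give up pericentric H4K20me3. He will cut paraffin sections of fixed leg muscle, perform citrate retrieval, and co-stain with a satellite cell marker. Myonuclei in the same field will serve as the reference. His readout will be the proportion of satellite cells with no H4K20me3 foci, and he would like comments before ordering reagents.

Using nearby nuclei to validate a negative is customary, but it only proves that staining worked in those nuclei. In day 11.5 mouse germ cells, routine sections lose the H4K20me3 signal while neighbours stain normally, even with citrate retrieval. The mark there is reduced but present. It is not established whether muscle has this problem, so he should test his own material.

After dewaxing, he should post-fix one section on the slide for 30 minutes at 37 °C, the treatment that preserves the germ cell signal. The next section should get 10 minutes at room temperature. Both need the same retrieval, co-stain and imaging. Foci seen only after extended fixation would show the negatives to be artefacts.

Because extra fixation does not recover every target, he should also dry freshly dissociated cells gradually on slides covered with fixative containing Triton X-100, then compare mean intensities in DAPI-dense regions.

I recommend proceeding with these additions. He should report retention if either preparation shows the mark, and probable loss only if neither does while reference nuclei stain well.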